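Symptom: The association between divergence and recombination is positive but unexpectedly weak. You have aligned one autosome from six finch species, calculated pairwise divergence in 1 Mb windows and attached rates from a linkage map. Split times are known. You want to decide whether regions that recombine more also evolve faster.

Possible cause: Rapidly diverging, highly recombining chromosome ends may be outweighing a negative relationship in the interior. An excess of only a few percent can be enough, so removing the ends may reverse your answer.

Remedy: Plot divergence by position and see whether the tips rise further in older pairs. If they do, and recombination and gene positions are broadly conserved, calculate each pair's divergence–recombination covariance for all windows and again for the middle half. Shift the boundary around the upturn to confirm the sign.

Regress both sets on split time. Each slope estimates twice the covariance of substitution rate with recombination. Avoid correlations, whose denominators grow with time. Obtain intervals by resampling identical blocks across pairs, and check exon density, GC content and ancestral population size as alternative explanations.

Interpretation: Report both results. An interior covariance that is negative and keeps falling indicates slower substitution where recombination is higher, which suggests purifying selection without proving it. Findings differ between labs, so test each finch chromosome.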